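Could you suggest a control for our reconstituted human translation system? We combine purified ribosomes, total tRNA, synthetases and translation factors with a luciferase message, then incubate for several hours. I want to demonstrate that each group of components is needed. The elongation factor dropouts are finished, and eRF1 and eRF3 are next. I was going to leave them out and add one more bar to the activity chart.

Make this control a size comparison, because that bar may hardly drop. Over hours, ribosomes seem to misread the unattended stop codon, and luciferase can tolerate the resulting tail.

Tag the reporter's N terminus and divide the complete and dropout reactions between the luminometer and a Western blot. Pick a gel that separates the expected tails, allowing 0.11 kDa for each codon up to the next in-frame stop or the message's end. Your evidence of dependence is slower-migrating product in the dropout that remains after RNase A. Not every group sees this, so let both readouts show how your system behaves.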